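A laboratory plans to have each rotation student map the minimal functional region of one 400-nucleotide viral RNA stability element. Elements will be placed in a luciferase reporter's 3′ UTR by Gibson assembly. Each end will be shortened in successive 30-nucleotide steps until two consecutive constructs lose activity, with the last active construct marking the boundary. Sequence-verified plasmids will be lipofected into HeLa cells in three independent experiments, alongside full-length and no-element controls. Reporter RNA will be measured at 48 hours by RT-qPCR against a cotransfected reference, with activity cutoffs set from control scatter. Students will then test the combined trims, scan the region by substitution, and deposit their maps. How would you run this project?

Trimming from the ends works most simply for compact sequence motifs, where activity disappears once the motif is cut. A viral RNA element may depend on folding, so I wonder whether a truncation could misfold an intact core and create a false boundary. Would a second inactive construct rule that out? Imagine a dispensable 120-nucleotide stem-loop beside the core. Cuts at 30, 60 and 90 nucleotides all leave pieces of it, with bases that have lost their partners and may pair with the core instead. All three could be inactive, while a cut at 120 removes the interference and works. Your student would have stopped at 60 and declared that end essential.

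The two kinds of result therefore carry different weight. An active construct shows that the removed sequence is unnecessary in this reporter, whereas an inactive one may reflect either something missing or something harmful left behind. The controls and replicates establish that the loss is real without distinguishing those causes, and an overlong fragment will still pass the combined-trim test. The frequency of this trap is uncertain, but the rule prevents anyone from seeing it.

I would drop the two-failure stop and carry the 30-nucleotide series across the element from both ends. I would also predict the fold and add cuts that remove whole domains. Students should take the shortest reproducibly active construct as each boundary, even when longer ones fail, before combining trims and making substitutions.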